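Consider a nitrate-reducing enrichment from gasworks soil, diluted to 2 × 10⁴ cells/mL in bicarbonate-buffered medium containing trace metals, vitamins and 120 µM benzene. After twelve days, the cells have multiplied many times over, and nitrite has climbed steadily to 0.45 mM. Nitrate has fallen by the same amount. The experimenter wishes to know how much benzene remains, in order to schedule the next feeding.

A quick calculation at 10 to 15 nitrite per benzene would declare 30 to 45 µM consumed, when probably almost all the benzene remains. In dilute transfers, organisms that cannot attack benzene may reduce nitrate first. Vitamins are their likely donors, although this rests on timing alone. Benzene degradation tends to accompany a later slowing of nitrite accumulation, when even a background-corrected conversion can read severalfold too low.

Feeding should therefore await gas chromatography of many replicates, with uninoculated, benzene-free and vitamin-free controls. Measure both anions in the same bottles. Plot nitrite against nitrate consumed to find where the slope falls below one, and benzene against nitrite to confirm that degradation starts there. This point must be located for each culture.

Sort bottles by degradation stage, and estimate degrader abundance as copy-number-corrected 16S fraction times total count. Finally, assuming denitrification, count two electrons per nitrite formed and five per additional nitrate consumed. The excess over benzene-free controls should approach 30 per benzene lost, less the share used for biomass.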